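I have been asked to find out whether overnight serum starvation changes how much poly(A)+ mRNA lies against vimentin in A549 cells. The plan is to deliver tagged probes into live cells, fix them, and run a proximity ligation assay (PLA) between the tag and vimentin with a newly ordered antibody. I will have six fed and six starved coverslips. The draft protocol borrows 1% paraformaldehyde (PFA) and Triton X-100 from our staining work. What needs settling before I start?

The fixative needs settling first. For this pair in A549 cells, 1% PFA with Triton gives fewer puncta per probe volume than methanol followed by acetone. I would never notice from the staining, since vimentin and probe volume look much the same either way. Making up the PFA in the microtubule-stabilizing buffer BRB80 would not recover the signal.

After delivery I will therefore allow 15 minutes in growth medium, then give 10 minutes in methanol and 2 minutes in acetone, both at −20 °C. I will count puncta through whole-cell stacks and divide by probe volume. I also need extra coverslips for untagged probes and for vimentin depolymerized with 6 mM acrylamide for 4 hours. Both should be almost blank.

Will an advantage that rests on one monoclonal carry over to our new antibody? My guess is that it will, and trying costs little. A bigger count is not automatically a more accurate one, so I will report starved relative to fed, with all twelve coverslips going through the same methanol and acetone.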